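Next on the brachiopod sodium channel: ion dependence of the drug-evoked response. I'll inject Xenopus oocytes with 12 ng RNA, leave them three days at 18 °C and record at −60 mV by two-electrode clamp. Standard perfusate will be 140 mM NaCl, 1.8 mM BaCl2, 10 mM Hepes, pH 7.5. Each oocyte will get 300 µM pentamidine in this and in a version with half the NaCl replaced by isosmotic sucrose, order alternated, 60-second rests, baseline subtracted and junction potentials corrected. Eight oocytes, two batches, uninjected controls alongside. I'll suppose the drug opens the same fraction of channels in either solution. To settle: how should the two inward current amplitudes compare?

The current starts with bath sodium, which falls from 140 to 70 mM. Sucrose carries no charge, barium in place of calcium limits calcium-activated chloride current, and baseline subtraction and uninjected oocytes account for background. With equal open fractions, the comparison reduces to flux through each open pore.

Pentamidine is a dication and could conceivably carry some of that flux. However, sodium is over 200 times more abundant even in the diluted solution. To contribute appreciably, this bulky molecule would have to cross a narrow sodium-selective pore more readily than sodium does, which is implausible.

Sodium reaching the pore enters at a rate proportional to its concentration if ions move independently, and the recorded current is that influx minus efflux. Taking internal sodium as roughly 10 mM, the Goldman–Hodgkin–Katz equation weights the outward term by about 0.09 at −60 mV. The current ratio is then (70 − 0.9)/(140 − 0.9), or about 0.50. Using only the 18 mV fall in reversal potential would predict about 0.86, but that assumes conductance stays constant when half the charge carriers have been removed.

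Sodium can also dwell at sites within the pore, making flux saturate. As rough illustrations, half-saturation at 300 mM would give a ratio near 0.6, and at 100 mM near 0.7. This channel's affinity is not given, so some upward departure is plausible, although the direction of the change would stand.

The working prediction is that both responses will be inward, with the one in 70 mM sodium about half as large, or somewhat above half. A 2 µA response should fall to roughly 1 µA. A paired ratio consistently well above 0.5 would suggest saturation of sodium conduction long before it suggested pentamidine permeation.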